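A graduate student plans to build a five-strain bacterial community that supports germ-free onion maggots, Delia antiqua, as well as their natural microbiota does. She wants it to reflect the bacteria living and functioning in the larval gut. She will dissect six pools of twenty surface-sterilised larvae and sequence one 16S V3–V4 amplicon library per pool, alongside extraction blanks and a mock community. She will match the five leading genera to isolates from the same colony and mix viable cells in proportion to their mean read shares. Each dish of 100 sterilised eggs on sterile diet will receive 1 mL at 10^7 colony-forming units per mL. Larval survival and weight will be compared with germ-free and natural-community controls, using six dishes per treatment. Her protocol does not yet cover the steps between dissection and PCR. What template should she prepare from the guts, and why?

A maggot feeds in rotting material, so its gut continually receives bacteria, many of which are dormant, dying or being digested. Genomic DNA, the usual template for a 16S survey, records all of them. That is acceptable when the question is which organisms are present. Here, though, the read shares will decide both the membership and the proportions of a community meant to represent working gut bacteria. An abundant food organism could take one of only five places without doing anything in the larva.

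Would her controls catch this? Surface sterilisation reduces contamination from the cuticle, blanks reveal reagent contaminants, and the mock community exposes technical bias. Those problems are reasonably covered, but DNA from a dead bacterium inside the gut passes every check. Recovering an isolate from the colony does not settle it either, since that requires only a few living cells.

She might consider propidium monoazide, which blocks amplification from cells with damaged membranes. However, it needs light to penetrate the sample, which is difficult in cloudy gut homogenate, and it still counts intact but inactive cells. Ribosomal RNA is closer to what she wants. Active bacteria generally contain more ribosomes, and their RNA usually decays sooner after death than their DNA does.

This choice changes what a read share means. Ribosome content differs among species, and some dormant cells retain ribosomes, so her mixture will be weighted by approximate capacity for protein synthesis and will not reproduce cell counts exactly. Can she afford that mismatch when she will turn read shares directly into numbers of cells? A genus with ten times as many ribosomes per cell would be oversupplied tenfold relative to its neighbours. Newly hatched germ-free larvae have no resident community to resist it, so the excess could persist and crowd out useful partners or harm the host. She might then reject five suitable strains because their ratios were wrong.

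Gene copies per cell generally vary much less than ribosomes do. DNA will include some dead food bacteria, but that seems the smaller risk for a recipe dispensed by cell number. She should therefore extract total genomic DNA from each pool with bead beating and use it for V3–V4 PCR.

Comparisons of the two templates give mixed results between laboratories, so she should check this default against both her germ-free and natural-community controls. If survival or weight falls short, she should try reducing the dominant member before replacing any strain.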